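Reading quickly, I'd have taken the fast LC3B gel band as a measure of protein attached to lipid. But in purified reactions a soluble intermediate can run at the same place and swell the figure. Pelleting the membranes tells the two apart.

My reading on brain blots was similar. An antibody to a domain of amyloid precursor protein sees both secreted and full-length forms, which nearly overlap, so secretion reads high unless another antibody excludes the full-length one. Both bands get named after whichever occupant was wanted.

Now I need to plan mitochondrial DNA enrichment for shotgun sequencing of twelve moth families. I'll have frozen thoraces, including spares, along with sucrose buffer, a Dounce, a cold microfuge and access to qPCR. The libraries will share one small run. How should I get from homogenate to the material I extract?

Any pellet I call mitochondrial is my version of those bands. Its other occupant is nuclear DNA, much of which stays up at 1,000 × g in thorax, probably in small or broken nuclei. Taking the next pellet at 6,000 × g would give me no enrichment and leave my genomes short of reads.

Unlike the blot workers, I'll use my second property, sequence, just to guide a finer cut with the first. I'll clear spare homogenate at 1,000 × g, try 2,000, 4,000, 6,000 and 8,000 × g, and spin each supernatant at 13,000 × g, always for 10 minutes at 4 °C. Then I'll assay a mitochondrial and a single-copy nuclear gene in both pellets. Using whichever force gives the best final ratio with enough DNA, I'll set the middle pellet aside and sequence the last.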